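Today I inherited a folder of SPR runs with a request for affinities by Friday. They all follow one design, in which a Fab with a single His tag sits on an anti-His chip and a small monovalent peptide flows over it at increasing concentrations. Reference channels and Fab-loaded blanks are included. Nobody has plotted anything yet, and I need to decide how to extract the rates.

My instinct is to subtract the controls and fit globally, but that assumes Fab leaves equally fast with and without peptide. Binding can apparently knock extra Fab off this kind of surface, and blanks would never show it. The Fab is so much heavier that a 1% loss could swallow a quarter of my signal.

So I will look first for sags or negative tails that grow with concentration, and rule out reference binding. Clean runs can have the global 1:1 fit.

For affected runs, I will stop association before the sag, fit R = Req × (1 − exp(−kobs × t)), and get ka from the slope of kobs versus molar concentration. Dissociation, timed from injection end, gets R = A × exp(−kd × t) + offset. I must permit negative offsets, or kd will probably come out too high. KD is then kd/ka.

This fix is not independently validated, so I want linear kobs, an intercept near kd, and no rise in kd with concentration. I will record every cut. If changing windows or dropping the top concentration moves the answers, I will request biotin capture.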